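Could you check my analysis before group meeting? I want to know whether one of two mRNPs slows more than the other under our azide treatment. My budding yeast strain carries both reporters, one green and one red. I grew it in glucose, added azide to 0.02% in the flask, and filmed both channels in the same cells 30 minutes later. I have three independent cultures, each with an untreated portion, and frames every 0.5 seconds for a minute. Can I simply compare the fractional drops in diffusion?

Yes, you can. Azide comparisons become misleading when samples receive it differently, because direct addition slows particles much more than the same dose after a sugar-free wash, possibly through stronger cytosolic acidification. Your two reporters sit in the same cells. They shared one addition and one cytosol, so a delivery difference cannot separate them.

1. Track each channel, checking that bleed-through does not assign spots to the wrong reporter.
2. For each reporter, culture and condition, calculate the ensemble mean square displacement. Take its slope over the first ten lags as K.
3. Calculate 1 − K(treated)/K(untreated), using each reporter's own untreated value from that culture.
4. Subtract the red reporter's slowing from the green reporter's within each culture. Show all three paired differences and their mean with a confidence interval, since the culture is your replicate.

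You need no additional washed samples for this question. State in the legend that azide was added directly, and describe the outcome as the relative response of the two mRNPs to that treatment.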